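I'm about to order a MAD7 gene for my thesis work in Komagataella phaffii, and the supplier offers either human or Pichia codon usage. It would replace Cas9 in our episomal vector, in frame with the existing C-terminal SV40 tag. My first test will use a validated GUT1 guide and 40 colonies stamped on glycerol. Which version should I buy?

Buy the human-codon version, and change the tag as well. Give it one C-terminal nuclear localization signal from the yeast's Set7 protein, which averages some ten times the GUT1 disruption of SV40, or more. A Pichia-optimized gene can fail outright with Set7.

Then let your glycerol plates decide. If few colonies appear, or nearly all grow normally, run a Cas9 control. Should that also fail, troubleshoot transformation and scoring. Should it work, try another MAD7 coding sequence with both signals. If around half or more grow poorly, keep the construct and move on to your thesis targets.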